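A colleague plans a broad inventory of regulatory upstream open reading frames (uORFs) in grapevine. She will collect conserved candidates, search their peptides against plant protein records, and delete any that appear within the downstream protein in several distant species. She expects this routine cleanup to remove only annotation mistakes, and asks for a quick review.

The cleanup could also remove real regulators. One established flowering-plant uORF family has such fusions across distant species, amounting to roughly a quarter of its transcript records. She should instead divide fused records by all fused and separate records, requiring ten or more, and set aside scores of 0.3 upward. This threshold is serviceable, without having been shown superior to alternatives. Because suspected fragments can pass too, I recommend retaining the conserved candidates beneath it while listing any that are borderline or widely fused as unresolved.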